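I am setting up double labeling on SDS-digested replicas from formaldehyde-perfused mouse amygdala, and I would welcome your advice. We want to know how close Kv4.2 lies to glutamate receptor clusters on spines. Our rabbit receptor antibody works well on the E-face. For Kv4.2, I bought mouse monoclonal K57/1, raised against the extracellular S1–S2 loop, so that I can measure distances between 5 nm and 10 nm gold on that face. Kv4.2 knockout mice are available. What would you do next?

Try K57/1 alone and inspect both faces, expecting its gold on the protoplasmic P-face. In fixed rodent amygdala it labels the cytoplasmic side despite its extracellular immunogen. Searching only the exoplasmic E-face could therefore suggest, falsely, that Kv4.2 is absent near your receptors.

This behavior is unexplained and rests on limited, qualitative evidence, so verify it in your preparation. Label companion replicas with an antibody to the intracellular Kv4.2 C-terminus, and compare face and distribution. Take knockouts through the same procedure. Accept P-face gold that matches the companion pattern and disappears without Kv4.2. For an independent check, look for peroxidase product inside dendrites in freeze-thawed sections.

If your two antibodies do label opposite faces, collect matched complementary replicas. Label one half for receptors and the other with K57/1, and locate the same spine in both. Mirror one image, align the membrane outlines, and measure distances on the overlay, allowing for alignment error. Describe K57/1 by the face it actually labels, without inferring that the native channel has a different topology.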